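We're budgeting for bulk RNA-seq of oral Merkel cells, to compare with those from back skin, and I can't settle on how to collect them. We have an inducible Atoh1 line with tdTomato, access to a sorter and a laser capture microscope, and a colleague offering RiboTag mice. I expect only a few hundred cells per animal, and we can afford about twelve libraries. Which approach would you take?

I'd sort, but check your label first. In adult oral epithelium, Atoh1-CreERT2 can mark mostly non-Merkel cells, probably keratinocytes, whose transcripts would masquerade as a difference from skin. Lines and schedules may differ, so stain both sites for keratin 8. Unless nearly all tdTomato cells are positive, switch to VGLUT3-Cre, validate it likewise, and use palate, since it also labels scattered non-Merkel cells in gingiva.

1. Make six libraries per site, each from an independent pool of three to five mice, taking both tissues from the same animals.
2. Peel the epithelium with dispase and dissociate both tissues as similarly as possible, since digestion alters expression.
3. Sort live single cells directly into lysis buffer, matching numbers at roughly 500 to 1,000 per sample.
4. Use a low-input kit such as SMART-Seq, preparing all libraries together.

Pilot the yield first, because recovery may be well below your estimate. If it's poor, pick fluorescent cells by pipette. Laser capture is worthwhile only if location matters, as it collects neighboring keratinocytes, and RiboTag would suffer heavy background with so few cells.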